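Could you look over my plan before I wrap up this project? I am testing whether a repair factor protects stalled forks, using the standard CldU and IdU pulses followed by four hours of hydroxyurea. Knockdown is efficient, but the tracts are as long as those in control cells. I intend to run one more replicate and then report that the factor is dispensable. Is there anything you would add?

Add an S1 nuclease arm. Forks can lose one nascent strand while its labelled partner keeps the fibre looking complete, and S1 digests that partner. Stall control and knockdown cells with and without 50 µM mirin. Permeabilise them, treat with 20 U/mL S1 or buffer for 30 minutes at 37°C, and then spread. If knockdown tracts are shorter than matched controls only with S1, and mirin restores them, that supports degradation by MRE11. Your factor may not behave this way, but undigested fibres alone cannot show that it is dispensable.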